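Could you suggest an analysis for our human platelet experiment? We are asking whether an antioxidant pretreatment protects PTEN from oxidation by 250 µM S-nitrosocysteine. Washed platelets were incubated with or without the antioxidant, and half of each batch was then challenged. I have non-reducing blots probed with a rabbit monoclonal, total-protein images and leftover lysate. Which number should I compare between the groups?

The natural choice is oxidized/(oxidized + reduced), but S-nitrosocysteine can leave oxidized PTEN poorly detectable, hiding both damage and protection. Instead, divide each reduced band by total protein, calculate 100 × (1 − challenged/unchallenged) within each pretreatment, and compare those losses.

Then clear any alkylator and give aliquots vehicle, 20 mM ascorbate or 20 mM DTT for 30 minutes at 25°C, protected from light. Quench with maleimide and reblot. Full recovery with DTT and none with ascorbate points to a disulfide. Do run this check, since the evidence comes from a single antibody in rat muscle cells.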